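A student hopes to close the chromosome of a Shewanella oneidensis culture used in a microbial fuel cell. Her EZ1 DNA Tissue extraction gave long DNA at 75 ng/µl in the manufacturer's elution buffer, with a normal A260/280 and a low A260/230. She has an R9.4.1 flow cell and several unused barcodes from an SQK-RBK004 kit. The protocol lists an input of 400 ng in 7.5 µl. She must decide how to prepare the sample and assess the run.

Rapid barcoding reads arise when a transposase cuts DNA and attaches barcoded tags, to which sequencing adapters are then joined. The enzyme works in whatever liquid arrives with the sample, so read yield reflects that liquid as well as the DNA.

**Question 1. How much extract should she pipette, and why?**

She should use 2 µl with 5.5 µl of nuclease-free water. Dividing 400 by 75 suggests 5.3 µl, but EZ1 eluate reportedly becomes inhibitory above 2 µl, perhaps because it contains sodium azide. The larger volume could therefore produce fewer reads despite supplying more DNA.

The general procedure is to identify the liquid first, allowing at most 2 µl for EZ1 buffer or 7.5 µl for water. She then takes the smaller of that allowance and 400 divided by the concentration, and adds water to reach 7.5 µl.

**Question 2. Do the reduced mass and low A260/230 call for cleanup?**

They do not. Her input is 2 × 75 = 150 ng, and about 125 ng can suffice for closure. A low A260/230 is expected from this buffer. Cleanup would make sense if her input were far lower or she needed the entire 400 ng. In that event, she would use 1× AMPure beads, mix by flicking, elute in about 20 µl of water, measure the concentration and repeat the calculation.

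**Question 3. How should she judge the run and respond to a poor one?**

She should aim for 50× coverage or more. Warning signs are coverage below about 30×, mean read length below 2 kb and read N50 below roughly 3 kb. If Flye leaves good data unclosed, she should try another assembler, although repeats may be responsible. If reads are few, she should suspect the buffer before adding extract. The inhibition is not well characterised, so her spare barcodes could usefully compare different eluate volumes against bead-cleaned DNA.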